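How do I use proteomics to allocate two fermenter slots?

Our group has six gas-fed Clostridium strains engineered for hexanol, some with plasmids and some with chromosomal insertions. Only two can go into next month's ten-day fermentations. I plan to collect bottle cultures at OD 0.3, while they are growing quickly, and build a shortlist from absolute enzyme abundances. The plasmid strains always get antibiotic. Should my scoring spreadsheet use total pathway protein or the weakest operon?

Use both, since a healthy total can mask a weak operon. However, harvest timing may affect your shortlist more than the scoring rule. At OD 0.3, a strain whose expression will fade can look just like one whose expression will climb. Antibiotic does not guarantee that plasmid expression lasts.

Record a bottle growth curve for each strain, keeping gas available. Collect triplicates just as each curve levels off, before density declines, and fill your spreadsheet with those abundances in nanograms per microgram of soluble protein. Match pH conditions and, as far as resistance permits, antibiotic exposure.

If you can pay for two harvests, add early exponential phase and a column for retention = late abundance / early abundance. Values well below one flag fading. Treat that change as information about the producer, and check weak strains for plasmid loss or deletions.

Support for this approach is limited and correlative, so measure final bottle titers too. If they contradict the protein ranking, award the slots by titer.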